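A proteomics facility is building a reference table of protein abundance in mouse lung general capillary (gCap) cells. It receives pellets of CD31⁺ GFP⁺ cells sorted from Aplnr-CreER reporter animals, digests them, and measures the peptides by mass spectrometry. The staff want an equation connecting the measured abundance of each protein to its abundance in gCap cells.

The driver also labels some arterial and venous cells. If they supply a fraction f of total protein, with abundance V against G in gCap cells, the measurement is

M = (1 − f)G + fV.

The error is therefore f(V − G), which is large when V greatly exceeds G. Shared markers such as Gpihbp1 cannot establish f. Roughly 4% of labeled cells lie in arteries and veins, but imaging may miss tiny vessels and sort purity is unmeasured. Call the pellets gCap-enriched. Where the error matters, try adding CD157⁻ Kit-high gates, and validate them by depletion of Slc6a2 and Gja5 transcripts in young mice.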